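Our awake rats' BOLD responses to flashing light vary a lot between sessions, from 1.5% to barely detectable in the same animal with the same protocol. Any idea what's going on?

My best bet is arousal, since a rat can be stressed one day, calm the next and drowsy after that. I'd check these in order:

1. Brain state may differ. Compare breathing and motion records from strong and weak sessions, and add an infrared eye camera. Fix the time of day, handler and settling period. Add acclimation for agitated rats, or use shorter runs with breaks for sleepy ones.

2. The light reaching the retina may vary. Anchor the fiber to the head holder, measure its output each session, check for closed lids and standardize dark adaptation.

3. Isoflurane, if used for setup, can suppress responses after waking. Keep exposure brief and consistent, then wait at least 30 minutes.

4. Motion or coil placement may obscure the response. Compare regional temporal SNR, censor motion spikes and make positioning reproducible.

The quickest first test is to compare superior colliculus with visual cortex in your existing data. A preserved collicular response with weak cortex favors brain state. If both fall despite normal temporal SNR, check light delivery, eyelids and residual anesthetic.

If that leaves it unclear, add a brief 5% CO2 challenge at the end of each session. A weak response there too points to a vascular or acquisition problem.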